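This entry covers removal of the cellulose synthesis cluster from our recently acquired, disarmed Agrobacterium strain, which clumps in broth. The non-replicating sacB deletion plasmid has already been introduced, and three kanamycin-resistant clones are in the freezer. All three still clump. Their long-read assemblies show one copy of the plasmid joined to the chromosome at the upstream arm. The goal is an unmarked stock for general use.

Continue with standard counterselection. A replicating donor is useful when a strain gives no first crossover, but these assemblies already show one.

1. Grow the clones overnight without antibiotics, so that cells which excise the vector can multiply.
2. Plate on 10% sucrose to select against sacB.
3. Keep kanamycin-sensitive survivors, because sucrose tolerance alone does not prove vector loss.
4. Amplify from outside both arms, since excision can also restore the cluster.
5. Sequence the deletion product before freezing stocks, to confirm a scarless join.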